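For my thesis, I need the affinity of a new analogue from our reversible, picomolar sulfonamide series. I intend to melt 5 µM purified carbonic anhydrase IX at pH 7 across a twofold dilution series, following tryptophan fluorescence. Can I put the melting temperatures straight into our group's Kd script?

Ligand raises the melting temperature (Tm) by stabilizing folded protein, and equilibrium theory says excess ligand should keep raising it. With some compounds of your kind, Tm goes flat at 1:1. A script fitting everything then underestimates affinity.

So plot first. Extend the series to 100 µM at fixed solvent, include 5 µM, and add a weaker reversible binder for comparison. Run the script unchanged if your analogue follows the model, and investigate the assay if both curves flatten.

If only the analogue stalls at 1:1, pin the ligand-depletion model to the zero and 5 µM points for a provisional Kd, ignoring later wells. Then move toward pH 5 until a full titration fits, using that condition's own ligand-free Tm.

Convert both results to intrinsic Kd by multiplying by the deprotonated sulfonamide fraction and the protonated zinc-bound water fraction, each calculated from its pKa. Switch to another assay if the plateau persists or the values conflict. If they match within roughly twofold, put the estimate in your thesis.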